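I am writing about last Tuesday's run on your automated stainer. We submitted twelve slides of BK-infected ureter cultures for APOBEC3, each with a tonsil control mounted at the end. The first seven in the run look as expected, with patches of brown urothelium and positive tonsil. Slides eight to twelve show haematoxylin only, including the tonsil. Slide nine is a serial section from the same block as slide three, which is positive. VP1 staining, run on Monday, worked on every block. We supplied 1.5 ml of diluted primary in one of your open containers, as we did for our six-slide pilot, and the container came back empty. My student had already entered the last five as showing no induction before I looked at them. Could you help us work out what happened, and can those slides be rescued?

The stainer most likely ran out of primary antibody after slide seven, and there is a good chance the slides can be rescued. At a typical 150 to 200 µl per slide, twelve slides need 1.8 to 2.4 ml plus the container's dead volume. Your 1.5 ml would have covered the pilot but run out at about this point.

Please have your student change those five entries to "technical failure, repeat pending". With the tonsil negative, they say nothing about induction, and slide nine comes from a block you know is positive. Monday's VP1 results also argue against a problem with the blocks.

We will check the run log for the dispense volume and any low-liquid warnings. The less likely alternative is that a detection reagent ran out or the dispenser blocked partway through. If later slides using the same detection reagents stained normally, that points to your primary. If they failed too, we will need to fix the instrument or reagent supply before repeating anything.

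To rescue them, we would soak off the coverslips in xylene, rehydrate through alcohols and restain from the blocking step. The haematoxylin can stay. They have already had antigen retrieval, so we would omit it initially, as a second round can lift sections. We would try slide nine first and compare it with slide three, adding a short retrieval if it or its tonsil is weak, then run the other four. If you are scoring intensity, fresh sections are better, with one from slide three's block included to link the runs. They are also the fallback if the rescue fails.

For the repeat, please send 2 ml of freshly diluted primary, ideally from the same lot, along with the five slides and their blocks. For future runs, allow the dispense volume for every slide, plus dead volume and about 15% spare, which means roughly 3 to 3.5 ml for twelve.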